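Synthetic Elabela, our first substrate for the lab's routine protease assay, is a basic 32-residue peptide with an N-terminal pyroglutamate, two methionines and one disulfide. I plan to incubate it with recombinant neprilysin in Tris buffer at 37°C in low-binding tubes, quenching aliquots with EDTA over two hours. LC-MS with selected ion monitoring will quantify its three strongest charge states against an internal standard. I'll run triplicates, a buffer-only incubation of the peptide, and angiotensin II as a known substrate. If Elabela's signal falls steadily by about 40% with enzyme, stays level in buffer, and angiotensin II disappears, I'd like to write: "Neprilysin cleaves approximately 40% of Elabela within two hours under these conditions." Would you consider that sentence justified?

The measurement is loss of intact Elabela signal, so the question is what else could produce that loss. A basic peptide can stick to tubes, and methionines can oxidize, but the level buffer control excludes both as effects of the tubes, Tris or temperature alone. Following three charge states against an internal standard limits ionization artifacts, and constant suppression by the enzyme solution would not give a steady decline. EDTA should stop neprilysin by removing its zinc, although it would not stop most nonmetal proteases.

That leaves the enzyme preparation, which adds more than neprilysin activity and is absent from the control. Its formulation is unstated. Any oxidant or reductant it carries could gradually modify the methionines or disulfide, shifting uncut peptide away from the monitored masses or retention time. Selected ion monitoring would record that as loss.

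A recombinant preparation can also contain traces of host proteases. Elabela's many basic residues make it an inviting target for trypsin-like or furin-like activity, while at 32 residues it may be a slow substrate for neprilysin's enclosed active site. A minor contaminant could therefore plausibly account for 40% in two hours. Angiotensin II disappearance shows that the preparation is active, but does not identify what acts on Elabela.

Neither alternative is established, but either could give exactly the proposed results. Fragments would demonstrate cleavage, and protection by a selective inhibitor would tie the loss to neprilysin.

I would not yet consider the sentence justified. Add a matched incubation with enzyme pretreated with thiorphan, and acquire full-scan spectra of early and late aliquots to distinguish fragments from modified intact peptide. If fragments accumulate and thiorphan prevents both their appearance and the parent loss, the sentence can stand as written.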